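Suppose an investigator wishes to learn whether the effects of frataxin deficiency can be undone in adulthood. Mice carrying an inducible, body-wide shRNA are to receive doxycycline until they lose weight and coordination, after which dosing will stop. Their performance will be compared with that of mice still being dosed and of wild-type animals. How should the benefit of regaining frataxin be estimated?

Restore frataxin while doxycycline continues, measure it in each affected tissue, and use withdrawal as a comparison. The reason follows from how the scores arise.

1. Write performance as F(P, D), where P represents frataxin levels across tissues and D is 1 on the drug and 0 off it. Induced mice score F(low, 1), and withdrawn mice score F(new, 0).

2. Split their difference into two terms:

   [F(new, 0) − F(new, 1)] + [F(new, 1) − F(low, 1)].

   The first is the effect of removing the drug, and the second is the effect of regaining protein. Withdrawal measures only their sum.

3. Note that wild types supply F(normal, 0) − F(normal, 1), which need not equal the first term. Tetracyclines inhibit mitochondrial translation and might selectively burden deficient animals.

4. Measure "new" directly. These mice can improve with brain frataxin around a quarter of normal and little or no return in heart and muscle. Small gains in critical cells, or the substantial return in liver, might suffice, so neither term can be assumed to be zero. Results differ between labs, so blot cerebellum, cortex, heart, muscle and liver at first improvement, alongside continued-knockdown and wild-type tissue.

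5. Change P while holding D fixed. Feed both genotypes 200 ppm chow for nine weeks, retaining uninduced controls, and balance groups on weight and rotarod performance. Withdraw one group per genotype for nine weeks. Keep the rest dosed, giving shRNA-resistant transgene, empty vector or vehicle at week 10.

6. Limit harm from the vector. Intravenous AAV8-frataxin at 3 × 10^14 vg/kg restores brain levels but overloads the heart and kills these mice. Begin at 0.5–1 × 10^14 vg/kg and try titrating against tissue expression, as a safe brain-normalizing dose is not established. Missed cells or offsetting harm could mask rescue, so failure does not implicate doxycycline.

7. Weigh weekly and test rotarod performance every four weeks. Report transgene minus empty vector as the benefit of the frataxin delivered, with tissue levels and the withdrawal result beside it.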